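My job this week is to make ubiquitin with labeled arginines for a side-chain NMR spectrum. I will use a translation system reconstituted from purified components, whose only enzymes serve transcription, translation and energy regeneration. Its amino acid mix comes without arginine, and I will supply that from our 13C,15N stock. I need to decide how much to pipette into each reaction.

Dose would worry me with BL21(DE3) growing in M9. There, ubiquitin labels poorly up to about 40 mg/L, so I would start at 80–120 mg/L and check incorporation, since results vary among labs. But this reaction has no cells, and none of its enzymes makes or degrades arginine. The only arginine available to the ribosomes is the labeled stock I add, so nothing dilutes or diverts it. Extra would just cost more. I will use the standard concentration in the kit's instructions and run the reactions.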